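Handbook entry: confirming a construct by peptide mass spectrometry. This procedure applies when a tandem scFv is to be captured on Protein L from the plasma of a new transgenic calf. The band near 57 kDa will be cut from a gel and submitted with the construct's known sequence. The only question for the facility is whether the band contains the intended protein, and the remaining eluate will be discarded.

Peptide mass spectrometry identifies a protein from its own distinctive peptides, even when other proteins share the gel slice. The usual procedure therefore serves here.

Cleanup matters when this eluate is meant to supply purified protein. Protein L capture from bovine plasma brings along bovine IgG, albumin–product complexes and a kappa-chain species of about 50 kDa on nonreducing gels. For that purpose, you would keep the flow-through from Protein G to remove most IgG, reduce albumin by size exclusion, and expect some kappa chain to persist. This request concerns identity alone.

1. Neutralize the eluate and run it directly on a gel, which gives enough separation for identification.
2. Excise the product band with a clean blade to limit keratin contamination.
3. Reduce, alkylate and digest with trypsin to obtain peptides for sequencing.
4. Search against the construct and bovine proteins together, so that each peptide is assigned to its proper source.
5. Confirm identity from peptides unique to the construct. Bovine matches do not undermine those assignments, so submit the band without further cleanup.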